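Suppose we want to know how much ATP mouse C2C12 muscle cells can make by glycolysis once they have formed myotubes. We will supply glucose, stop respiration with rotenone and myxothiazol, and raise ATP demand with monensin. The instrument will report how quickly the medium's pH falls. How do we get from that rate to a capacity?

A hasty conversion would credit every corrected proton to glycolysis and could overstate capacity. The instrument senses acid from any source. Buffering power turns pH change into proton production, and the standard calculation removes respiratory acid and converts the remainder to ATP.

Write the result as A = T + X, where T is true glycolytic capacity and X is anything miscounted. Without sugar, we expect A to be nearly zero. Yet in MCF7 cells it can reach about a sixth of the glucose value. That is established for those cells, so myotubes need their own measurement.

Starve 10 mM glucose wells, 2 mM glutamine-only wells and cell-free blanks for 25 minutes before fueling. Follow with both inhibitors at 1 µM, then 100 µM monensin. Call the glutamine result F.

If F is entirely miscounted acid and equally present with glucose, T = A − F. If it is real glycolysis from glycogen, T may equal A. Neither premise has been demonstrated.

Therefore, use A when attached sugar-free cells match blanks and glucose wells respond. When they clearly exceed blanks, report both A and A − F. As the absolute value matters here, compare post-drug lactate and protons with both fuels, and exclude acid that clearly exceeds lactate.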